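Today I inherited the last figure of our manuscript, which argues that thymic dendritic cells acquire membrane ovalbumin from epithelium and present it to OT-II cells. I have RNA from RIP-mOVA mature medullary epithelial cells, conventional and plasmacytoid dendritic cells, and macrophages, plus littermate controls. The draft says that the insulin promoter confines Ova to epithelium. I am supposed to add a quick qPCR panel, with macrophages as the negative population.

No subset is a safe negative here, so I need the nontransgenic littermates. RIP-OVAhi restricts signal to mature medullary epithelium, but in RIP-mOVA I should expect several positive populations, dendritic cells among them, possibly because ordinary cDNA includes antisense.

I will make reverse-primed cDNA for sense (S), forward-primed cDNA for antisense (A), and an unprimed background reaction, tagging the primers if that runs high. Standard curves and background subtraction will give S and S/(S+A), which I will check in situ. Our transfer claim stands only if the presenting cells lack sense RNA.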